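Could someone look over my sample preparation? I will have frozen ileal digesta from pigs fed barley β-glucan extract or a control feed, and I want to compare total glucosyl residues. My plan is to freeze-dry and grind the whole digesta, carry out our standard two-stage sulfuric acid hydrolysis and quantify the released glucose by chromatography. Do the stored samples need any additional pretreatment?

No, your preparation covers it. An extra step matters when measuring supernatant viscosity in this material. Thawed extract and control samples then read similarly, yet differ severalfold or far more after both spend 10 minutes at 80°C, so you would report readings from before and after heating. You, however, are hydrolyzing whole digesta. No pellet is discarded, and the acid releases glucose from dissolved and undissolved polymer alike. Whatever lies behind the viscosity change, it won't alter that total. Run your standard hydrolysis as planned.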